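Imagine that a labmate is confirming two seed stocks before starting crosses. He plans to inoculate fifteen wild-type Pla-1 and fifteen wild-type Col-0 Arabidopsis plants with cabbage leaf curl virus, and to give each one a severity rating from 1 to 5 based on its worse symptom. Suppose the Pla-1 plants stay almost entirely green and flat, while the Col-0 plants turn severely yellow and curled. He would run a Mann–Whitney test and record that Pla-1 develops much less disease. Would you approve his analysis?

Yes, his analysis suits this comparison.

A combined rating becomes misleading when one symptom improves and the other does not. That can happen with a resistance transgene in a susceptible background, where plants may stay green and carry much less virus but still curl. The curling then sets the rating and conceals the benefit.

Here he is comparing two wild-type accessions in which the symptoms go together. Pla-1 has almost none of either, and Col-0 has a great deal of both. Taking the worse symptom gives a low number for the first and a high number for the second, and each number fairly describes the plant. No improvement is being concealed.

The Mann–Whitney test is appropriate for ordered ratings from two independent groups, and his conclusion about disease severity matches what he would have measured. He should report the ratings for each accession, the number of plants, the scoring day and the test result. He can then record that the stocks behave as expected and start his crosses.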